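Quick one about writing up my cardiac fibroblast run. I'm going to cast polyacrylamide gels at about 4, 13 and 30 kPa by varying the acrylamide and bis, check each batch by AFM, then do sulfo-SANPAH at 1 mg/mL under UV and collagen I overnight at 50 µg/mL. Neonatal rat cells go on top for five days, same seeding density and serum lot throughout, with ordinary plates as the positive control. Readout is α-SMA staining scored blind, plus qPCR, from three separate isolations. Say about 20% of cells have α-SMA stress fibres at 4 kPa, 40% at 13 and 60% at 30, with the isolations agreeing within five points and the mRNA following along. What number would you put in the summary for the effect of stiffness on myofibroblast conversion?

I'd put 40 percentage points: conversion rose from about 20% at 4 kPa to 60% at 30 kPa, a threefold increase.

The response is graded, it's far larger than the five-point spread between isolations, the scoring is blind, and the mRNA agrees. You'll also have measured the moduli and held seeding density and serum constant.

Changing acrylamide and bis does alter pore size along with stiffness, so I considered whether the cells could be responding to collagen anchoring. For that to explain your result, the anchoring would have to differ enough to change how the coating resists their pull. But the pores in these gels are roughly nanometres to tens of nanometres across, while a collagen molecule is about 300 nm long and a focal adhesion is on the micron scale. With the same generous sulfo-SANPAH and collagen treatment, the coating should be attached at many points on all three gels. Meanwhile, the modulus changes more than sevenfold across the range in which fibroblasts build enough tension to recruit α-SMA into stress fibres. I'm comfortable attributing the effect to stiffness.

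For the summary, I'd write: "After five days on collagen I-coated polyacrylamide, the proportion of neonatal rat cardiac fibroblasts with α-SMA stress fibres increased with stiffness, from 20% at 4 kPa to 40% at 13 kPa and 60% at 30 kPa (three independent isolations)." Use your AFM values for the moduli and give the standard deviation across isolations.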